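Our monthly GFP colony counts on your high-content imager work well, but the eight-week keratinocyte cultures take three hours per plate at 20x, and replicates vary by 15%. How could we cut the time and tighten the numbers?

Try imaging whole wells at 4x, which is usually ample for counting colonies. Each field covers 25 times the area of a 20x field, so a plate should take minutes. Use one plane, 2 x 2 binning and hardware autofocus if fitted, and stitch before counting so that colonies crossing tiles count once.

The best fix for the variation depends on its source:

- Low counts may explain all of it, since chance alone gives 15% variation at about 45 colonies per well. You need around 100 per replicate for 10%, so pool wells if denser seeding would make colonies merge.
- If you currently sample fields, uneven colony distribution adds noise that whole-well imaging removes.
- If counts are already high, suspect seeding or evaporation. Remix a single-cell suspension between wells, and fill the outer wells with PBS.
- Older keratinocyte cultures develop autofluorescent, cornified patches. Rinse, image in phenol red-free medium, apply flat-field correction and set the threshold against an age-matched GFP-negative well.

Before switching, scan one plate at 20x and twice at 4x, reloading in between. If the 4x repeats agree, the scatter lies mainly in the cultures. If they miss small or dim colonies, use 10x, which still needs only a quarter as many fields as 20x.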